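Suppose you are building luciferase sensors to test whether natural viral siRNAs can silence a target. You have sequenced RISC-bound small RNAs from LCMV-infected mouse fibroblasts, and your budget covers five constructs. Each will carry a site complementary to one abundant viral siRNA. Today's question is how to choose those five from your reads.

Rank by size and abundance alone, and you may spend your constructs on RNAs that Dicer never made. LCMV's 5′ ends shed plentiful fragments, mostly 20 nt but sometimes longer, that appear without Dicer and remain after RISC purification.

Their signature is a non-templated leading G. So align with soft clipping, keep clipped bases in the length, and move terminal reads bearing that G to their own list. Choose from the remaining 21–23-mers, including terminal ones, because likely siRNAs gather there. This sorting is provisional, so check your choices in Dicer-deficient cells if possible.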